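The red line on a rapid test can grow fainter when more gold-labelled antibody is added. I gather this happens when detection and capture use the same antibody, probably because the labelled one reaches the target first and fills the sites by which it would be caught.

I also read about gels that measure a protein binding labelled DNA. Enough random DNA can abolish the signal even when the protein strongly prefers the labelled sequence, possibly because quantity offsets weak attraction. Both suggest that the dose of one binder can decide whether another gets access to their common partner.

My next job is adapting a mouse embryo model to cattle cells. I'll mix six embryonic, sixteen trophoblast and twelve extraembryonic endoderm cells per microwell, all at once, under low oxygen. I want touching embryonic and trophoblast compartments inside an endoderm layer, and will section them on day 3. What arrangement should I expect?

My embryonic cluster is a common partner too, like the strip's target or the gel's protein. Trophoblast needs access to it, and endoderm is the binder I'm supplying generously. I suspect I'll get wrapped embryonic clusters with trophoblast outside, and might wrongly decide that cattle cells can't assemble. Neither assay tells me which cell binds harder, so I need that separately.

In mouse, endoderm (XEN) cells bind embryonic stem cells more strongly than trophoblast does. Five leave room for trophoblast during early sorting, but about ten can seal it out, through number alone. Even in mouse, labs get mixed results. I'll first rank my cells' adhesions using doublet contact angles after an hour, with larger angles suggesting stronger binding. Then I'll try three, five, eight and twelve endoderm cells, holding the rest constant, and stain on days 1 and 3. If I'm right, lower doses should preserve the contact, and I'll take one that also ends up covering both compartments.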